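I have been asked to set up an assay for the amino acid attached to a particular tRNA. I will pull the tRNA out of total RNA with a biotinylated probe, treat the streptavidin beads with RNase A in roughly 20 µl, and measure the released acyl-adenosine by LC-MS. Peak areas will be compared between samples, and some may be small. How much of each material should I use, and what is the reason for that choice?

I'll start with beads rated to just cover my probe, because doubling that mass loses about 60% of the signal. Nobody knows why. Hindered cleavage and retained product are both only possibilities. The loss itself is established for E. coli phenylalanine tRNA on one bead product, so I'll split one RNA preparation between my starting mass and double, in replicate, and compare signal normalized for internal standard and supernatant volume. If peaks are small, I'll add RNA. Then I'll use the better bead mass and one RNA input for every sample.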